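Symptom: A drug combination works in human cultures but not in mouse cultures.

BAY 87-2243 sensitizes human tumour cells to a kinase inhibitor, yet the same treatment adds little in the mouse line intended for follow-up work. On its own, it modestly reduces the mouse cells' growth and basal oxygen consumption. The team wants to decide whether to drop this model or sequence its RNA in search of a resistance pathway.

Likely cause: Complex I may still be running. Mouse cells can require tens of micromolar BAY 87-2243 where about one suffices in human cells. Growth slows well short of full blockade, so sequencing now could mean investigating an underdose. The species explanation rests on few lines and needs checking in yours.

Remedy: Postpone the decision and titrate the mouse line through at least 20 µM. Follow the drug with oligomycin, an independently optimized FCCP dose, and rotenone/antimycin A. Deduct the last reading from the FCCP reading, and normalize to vehicle wells corrected likewise. Adopt the lowest concentration that leaves almost nothing. Basal rates can overstate blockade. If solubility limits you, titrate EVP 4593 around 100–200 nM, as its potency tends to vary less.

Verification: Expose an isogenic complex I knockout to the chosen dose or vehicle for 72 hours in pyruvate- and uridine-supplemented medium. Equal growth supports specificity even at a high concentration, whereas reduced growth signals another target.

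Next step: Repeat the combination at the verified dose. Pursue resistance mechanisms only if sensitization is still missing.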